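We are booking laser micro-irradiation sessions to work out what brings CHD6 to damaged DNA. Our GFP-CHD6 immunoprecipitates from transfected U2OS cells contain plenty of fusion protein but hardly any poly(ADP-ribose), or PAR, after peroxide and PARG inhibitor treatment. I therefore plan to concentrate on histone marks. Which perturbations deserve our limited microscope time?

Keep PAR on your list. CHD6 overexpression strongly curtails its production, and inhibiting degradation cannot compensate, so your immunoprecipitation may have had almost nothing to recover. Check total PAR against identically treated GFP-only cells.

If it is depleted, offer unstressed extract to streptavidin beads carrying biotin-PAR, wash, and immunoblot for GFP. Run GFP-CHD4 as the positive control, with free GFP and biotin-only beads as negatives. If CHD6 is specifically retained, prioritize PARP and PARG inhibitors at the microscope. PAR-dependent recruitment should vanish with the former and last longer with the latter.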